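An inducible knockout is meant to show what depends on a gene. Yet in mice fed ordinary chow, vitamin A has already induced the protein Stra6 in brain vessels, and much remains weeks after the responsible receptor is deleted, possibly because old protein persists. Dependence is therefore underestimated.

Protein-producing yeast can also mislead. Cultures held longer in slow continuous growth can need more sugar for maintenance after a shift to near-zero growth, although all had reached nominal steady state. The reason is unknown. In both cases, conditions that have ended still shape the measurement.

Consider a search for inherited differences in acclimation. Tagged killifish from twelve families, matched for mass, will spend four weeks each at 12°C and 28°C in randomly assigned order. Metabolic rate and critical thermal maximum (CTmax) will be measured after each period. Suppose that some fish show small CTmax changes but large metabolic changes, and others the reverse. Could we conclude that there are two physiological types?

These individuals reach the same test with different pasts, and a lingering state can pass for a permanent trait. The warm month is the counterpart of the chow or the yeast's long wait. It would produce precisely the first supposed type, even among otherwise identical fish.

In killifish, warm acclimation and testing leave CTmax about 1°C higher, and metabolism lower, after a month in the cold. Warm measurements show no detectable influence of earlier cold. Randomising cannot cancel this one-sided effect, and order can explain roughly two-fifths of the variation in CTmax plasticity.

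Before proposing types, fit a temperature-by-order interaction and contrast the orders at each temperature, with confidence intervals. A gap confined to 12°C suggests warm carryover. Compare individuals within each order, and require the pattern to hold in both. Better still, as the aim is to compare individuals, test them all cold first.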